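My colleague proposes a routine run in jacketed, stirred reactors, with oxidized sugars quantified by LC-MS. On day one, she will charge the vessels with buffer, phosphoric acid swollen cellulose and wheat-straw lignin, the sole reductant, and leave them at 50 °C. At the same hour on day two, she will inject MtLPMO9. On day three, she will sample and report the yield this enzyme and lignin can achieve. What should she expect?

Reporting that number as the achievable yield risks underrating both enzyme and lignin. These solids give less oxidized sugar after a day together at 50 °C without enzyme, even with the entire charge retained. Because outcomes differ across labs, she should verify this in her reactors if she wants to charge them early. That takes triplicate runs with and without the wait, no-enzyme blanks and sampling at equal times after injection. Unless early charging yields as much or more, I recommend adding unsoaked lignin and MtLPMO9 to the cellulose together.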